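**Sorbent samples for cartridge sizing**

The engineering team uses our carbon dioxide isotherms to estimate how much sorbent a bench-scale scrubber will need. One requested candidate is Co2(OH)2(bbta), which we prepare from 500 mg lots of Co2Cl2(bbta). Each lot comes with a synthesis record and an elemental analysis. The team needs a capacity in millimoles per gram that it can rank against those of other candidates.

A rushed result could understate capacity and oversize the cartridge. The literature KOH treatment can generate Co(OH)2 even when chloride is gone and the framework still diffracts. If a fifth of the powder is nonporous, expect to lose about a fifth of the uptake.

1. **Record a powder pattern of the desolvated lot.** You will need it to recognize new peaks.

2. **Add 500 mL of 1 M aqueous ammonia in a hood, cover, and leave for 24 hours at room temperature.** This is the decisive choice. Concentrated hydroxide probably extracts framework cobalt, whereas ammonia maintains a self-renewing supply of only a few millimolar.

3. **Filter and carry out two more identical soaks.** Keep the full 1 mL per mg, because abundant fresh liquid removes the displaced chloride.

4. **Stand the solid in room-temperature water for three days, renewing it daily.** This clears residual base and salts. Extend the washing if the liquid is still alkaline.

5. **Collect the powder and rinse it with methanol.** This displaces water. The solid should be yellow-orange.

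6. **Evacuate for 12 hours at 160 °C, then handle under nitrogen.** The pores must be empty when the sample is weighed.

7. **Determine chlorine.** This tests the exchange, and the level can drop below 0.01 wt%. Repeat the ammonia treatment if much remains.

8. **Test purity independently.** Co(OH)2 appears around 19°, 32.5° and 38° 2θ with Cu Kα radiation. Because cobalt fluorescence masks weak peaks and amorphous solids escape detection, also compare with the calculated 23.25% C, 1.30% H and 27.11% N.

9. **Confirm quality before running carbon dioxide.** Good material should have a BET area of roughly 1500 m²/g and one O–H band near 3648 cm⁻¹.

The preference for ammonia rests on sparse evidence, and findings differ among labs, so complete steps 7 to 9 for every lot. Try a small portion before treating any other framework, since ammonia can dissolve metals as ammine complexes.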